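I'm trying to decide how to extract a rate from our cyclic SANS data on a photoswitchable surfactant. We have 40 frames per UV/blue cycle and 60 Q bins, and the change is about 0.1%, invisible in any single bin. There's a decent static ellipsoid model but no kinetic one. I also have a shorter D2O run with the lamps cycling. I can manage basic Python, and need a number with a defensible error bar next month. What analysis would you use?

I'd collapse each frame to one amplitude using a fixed Q template, then fit the resulting 40 points. That pools the signal from all 60 bins without needing a structural kinetic model.

Normalize to the incident monitor, not a beam spot, and subtract each bin's cycle average. Make the template by slightly changing the likeliest parameter in your ellipsoid model, such as the long axis. Better still, use the measured difference between UV and blue photostationary states if available. For each frame, the amplitude is sum(template × difference/variance) divided by sum(template²/variance).

Fit these amplitudes with scipy.optimize.curve_fit, using an exponential for each lamp phase, continuous around the cycle, plus an offset. Allow separate UV and blue rates, and report them as apparent rates at your lamp intensities.

For errors, split the run into 20 or more blocks of whole cycles, resample them 1,000 times and repeat everything. Try a second plausible template too, and inject a known signal into simulated counts to confirm you recover its rate.

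Process the D2O identically to check for lamp artifacts and the frame-locked modulation some multiwire detectors have, which survives mean subtraction and can bias a rate. Avoid subtracting it bin by bin, which adds noise. Unless its modulation is clearly negligible, fit its 40 amplitudes with a sine and cosine at the cycle frequency and subtract that curve, resampling the D2O too. This needs the same framing, beamstop, intensity scale and weights for both runs.

If no template fits, try SVD on the error-weighted data, though it can select noise at this signal level. If the response is nearly triangular or square, quote a limit on the rate, because the cycle doesn't resolve it.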